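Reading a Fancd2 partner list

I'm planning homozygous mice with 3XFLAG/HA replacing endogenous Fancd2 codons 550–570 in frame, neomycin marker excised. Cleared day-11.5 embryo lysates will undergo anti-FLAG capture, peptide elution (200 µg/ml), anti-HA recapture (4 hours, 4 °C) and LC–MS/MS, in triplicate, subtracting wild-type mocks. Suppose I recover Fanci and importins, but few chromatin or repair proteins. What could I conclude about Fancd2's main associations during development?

I first want to know what the tag replaces. Codons 550–570 are only 21 of roughly 1,450, but they include lysine 559, the mouse equivalent of human lysine 561. That is the site monoubiquitinated by the Fanconi core complex, which lets Fancd2–Fanci clamp stably onto DNA and accumulate with repair factors. Normally a minority of the protein, perhaps tens of percent in rapidly dividing tissue, carries this modification. In these homozygotes the fraction will be zero, with no normal allele to compensate.

Fanci binding and nuclear import do not require that ubiquitin. Fanci and importins with few repair partners are therefore just what I would expect from this mutant. Obtaining embryos would not reassure me, since even Fancd2-null mice can develop, and wild-type mocks only remove nonspecific binders.

Could the purification also lose partners? A complex with a ten-minute half-life passes through 24 half-lives during the four-hour recapture, whereas one with a ten-hour half-life is about three-quarters intact. Clearing without nuclease could also pellet much of the chromatin-bound material. The FLAG peptide, roughly 70 µM if it is 3XFLAG, should not compete for anti-HA, so I see no problem there. Handling could substantially favour stable, soluble complexes, but even perfect recovery cannot capture a ubiquitin-dependent complex that never formed.

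I could conclude only that a non-ubiquitinatable, probably repair-defective Fancd2 associates with Fanci and importins in soluble embryo extract. The list would not show that normal Fancd2 mainly stays off chromatin or has little repair role during development. I would move the tag to a terminus, keeping lysine 559 and its surroundings intact, and confirm damage-induced monoubiquitination, nuclear foci and normal mitomycin C resistance in cells before making mice. I would then include a nuclease-solubilised chromatin fraction and a shorter capture in the purification.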